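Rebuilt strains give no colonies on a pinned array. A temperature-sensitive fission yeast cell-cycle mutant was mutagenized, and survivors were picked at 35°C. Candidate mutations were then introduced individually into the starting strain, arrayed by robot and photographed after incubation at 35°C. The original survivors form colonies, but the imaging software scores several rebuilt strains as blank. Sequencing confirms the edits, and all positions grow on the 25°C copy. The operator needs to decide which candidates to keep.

The candidates may be passengers, but this plate cannot distinguish passengers from moderate suppressors. An original survivor may depend on several variants, and one alone can restore some function without permitting a colony at 35°C. The 25°C copy cannot help, because the parent grows there anyway.

To separate these possibilities, look just below the selection temperature.

1. Pin the parent at 34.5°C, 34°C and further half-degree steps until faint growth appears. No fixed reduction is known to suit every mutant.
2. Specify replica plates at every step from there to 35°C, and record all outcomes.
3. Give each plate the parent, original survivors, independent rebuilt clones and survivors with the candidate reverted. Add wild type with and without each candidate to reveal growth costs.
4. Measure temperature at the agar, match inocula and incubation times, and compare colony sizes within each temperature.

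Keep candidates that outgrow the parent on the cooler replicas, since these are partial suppressors. Also keep those whose reversion removes rescue. Discard a candidate only when reversion is without effect and the rebuilt strain shows no advantage even where the parent barely grows.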